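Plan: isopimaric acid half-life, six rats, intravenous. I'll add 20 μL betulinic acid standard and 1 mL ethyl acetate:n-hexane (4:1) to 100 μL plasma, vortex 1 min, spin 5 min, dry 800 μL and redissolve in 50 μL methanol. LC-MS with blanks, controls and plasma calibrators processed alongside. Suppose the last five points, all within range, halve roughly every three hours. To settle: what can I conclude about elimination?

Your half-life comes from how the analyte to internal standard signal ratio changes with time, so the question is whether anything besides falling plasma concentration could produce that slope.

A single one-minute extraction could leave some isopimaric acid behind, particularly as it is likely to be protein-bound. However, it is very lipophilic, and you are using about ten volumes of solvent. More importantly, a constant fractional loss leaves the slope unchanged, and your plasma calibrators correct for it in the concentrations. Taking only 800 μL removes the same share of analyte and standard. To turn a true six-hour half-life into three hours over a twelve-hour window, recovery would have to fall steadily by fourfold. That is implausible with acceptable low and high controls, while random variation would mainly add scatter. Sensitivity is adequate because all five points are in range.

The detector could also respond to a plasma compound of the same mass, such as eicosapentaenoic acid, if it co-eluted. But if there were no drug in those late samples, you would expect a flat or irregular background, also visible in blank plasma. A background large enough to matter would flatten the tail, whereas yours keeps halving.

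You can conclude that isopimaric acid shows apparent first-order terminal elimination over the sampled range, with a half-life of about three hours and a rate constant of about 0.23 per hour. Fit each rat separately, ideally over at least two half-lives, and report the mean and spread. If that phase continues, about 97% of what is present at its start will have left the plasma 15 hours later. The slope reflects both clearance and distribution, so you need dose divided by the full AUC for clearance, and it does not identify the route of elimination.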